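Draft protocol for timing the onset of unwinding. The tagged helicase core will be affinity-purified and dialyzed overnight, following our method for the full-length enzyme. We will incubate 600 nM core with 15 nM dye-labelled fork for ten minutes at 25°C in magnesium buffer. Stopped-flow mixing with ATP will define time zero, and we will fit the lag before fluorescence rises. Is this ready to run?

Comments. The design relies on nothing happening until a trigger is added. Wherever a sample can bring its own trigger, the "before" state may really be an "after". Maltose-binding protein from mammalian cells, for example, can already be shut before it meets maltose, probably around a host ligand that survives washing.

Here the enzyme could bring fuel into the ten-minute incubation. Forks would open before time zero, leaving a small signal and a meaningless lag, and ATP would seem to do little.

The method's success with full-length enzyme is no assurance. A truncated RecA-like core can apparently keep enough nucleotide through overnight dialysis to unwind DNA when its parent cannot. Please add these steps first.

1. Read A260/A280 for both constructs against dialysis buffer. Expect about 0.6 for clean protein, and suspect carryover near 1.
2. If the core reads high, dialyze against fresh buffer until it stabilizes near 0.6.
3. Compare original and redialyzed core at equal concentrations, with and without ATP, recording from the moment protein meets DNA.
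4. Proceed when forks stay paired until ATP arrives. If they still open after depletion, investigate nucleases and passive melting.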